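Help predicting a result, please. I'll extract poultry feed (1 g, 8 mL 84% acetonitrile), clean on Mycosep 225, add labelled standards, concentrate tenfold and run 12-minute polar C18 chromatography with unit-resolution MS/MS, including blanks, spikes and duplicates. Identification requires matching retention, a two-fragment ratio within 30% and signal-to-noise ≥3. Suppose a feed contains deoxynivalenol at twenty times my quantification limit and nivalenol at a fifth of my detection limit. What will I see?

Aqueous acetonitrile extracts both toxins, and the Mycosep column lets them pass while retaining much of the pigment, fat and other matrix. On polar C18, the more polar nivalenol elutes before deoxynivalenol. They also differ by 16 mass units, which unit resolution separates easily. Your labelled standards mark the retention times and correct for ion suppression, while spikes made before extraction measure the earlier losses.

Could another feed component pass for either toxin? It would have to survive cleanup, coelute, share the precursor mass and produce both fragments in the right ratio. A stray peak in one transition is plausible, but meeting all those conditions is unlikely, and ordinary background would be small beside this much deoxynivalenol.

You should therefore see a clear, quantifiable deoxynivalenol peak in both transitions, with matching retention and an acceptable ion ratio. If your quantification limit corresponds to a signal-to-noise ratio near 10, expect very roughly 200 for the quantifier.

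Nivalenol at a fifth of its detection limit would give a signal-to-noise ratio of roughly 0.6, indistinguishable from baseline. The tenfold concentration will not rescue it, because that step is already included in your method's limit. Its labelled standard and the spikes should still appear normally, with clean blanks and agreeing duplicates.

Report deoxynivalenol at about twenty times the quantification limit, subject to your usual recovery, and nivalenol as not detected, stating the detection limit.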